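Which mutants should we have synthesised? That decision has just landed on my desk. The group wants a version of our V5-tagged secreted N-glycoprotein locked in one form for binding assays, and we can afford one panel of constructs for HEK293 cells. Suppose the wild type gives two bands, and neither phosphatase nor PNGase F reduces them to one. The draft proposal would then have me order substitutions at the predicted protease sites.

Before ordering anything, I need to put both enzymes on the same aliquot. An N-glycoprotein overexpressed in human cells can keep its doublet through each single digest and lose it in the combined one. Ours may not behave that way, but two separate negatives cannot justify spending the budget on cleavage mutants. A phosphatase control wouldn't justify it either, since it doesn't show activity on our protein.

I'll clear 48-hour medium and make four tubes: untreated, phosphatase, PNGase F, and PNGase F followed by phosphatase. All get protease inhibitors and matching denaturation and buffers, with digestion as the supplier directs. I'll blot them together on a gel suited to the deglycosylated size.

If only the last tube gives one band, phosphorylation becomes my leading candidate. Since this is a different protein, I'll repeat that digest with orthovanadate, expecting the doublet to stay, and on that result order phosphosite mutants. The protease-site order stays on hold unless the pair survives the double digest as well.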